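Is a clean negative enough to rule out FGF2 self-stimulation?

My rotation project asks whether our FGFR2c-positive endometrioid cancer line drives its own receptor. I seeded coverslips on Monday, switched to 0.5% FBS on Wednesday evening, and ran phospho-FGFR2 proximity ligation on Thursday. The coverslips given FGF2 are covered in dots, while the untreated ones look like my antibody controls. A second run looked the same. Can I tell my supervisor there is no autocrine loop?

**Best answer:** Not yet, because Wednesday's medium change may have removed what you were looking for. Some cells need serum to keep making FGF2. Your positive control supplies the ligand, so it can work perfectly after their own supply has dwindled.

Wash your next coverslips and keep the main set in fresh 10% FBS for 16 hours, with a second set in 0.5%. Give each set four treatments for the final 30 minutes: vehicle, 10 ng/mL FGF2, 300 nM infigratinib, and both together. Match the vehicle and include 5 µg/mL heparan sulfate throughout. Count dots per nucleus, and stain spare untreated coverslips from both sets for FGF2.

If ligand and inhibitor-sensitive signal are high in serum and fall together on starvation, you probably interrupted a loop. Serum can also activate receptors, so follow up with FGF2 neutralization and knockdown. If starved cells retain their FGF2, your negative is credible.

The evidence for this effect is limited, and other labs see FGF signaling continue without serum in other cancers. That is why you should measure both conditions yourself.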